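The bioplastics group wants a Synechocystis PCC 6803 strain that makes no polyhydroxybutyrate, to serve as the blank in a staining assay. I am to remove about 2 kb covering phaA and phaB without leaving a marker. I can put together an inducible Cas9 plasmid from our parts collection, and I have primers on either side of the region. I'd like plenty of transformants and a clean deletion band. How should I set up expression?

I'm tempted to make Cas9 as scarce as possible so that the transformants survive. But they also have to edit once induced. In this organism, degradation-tagged Cas9 is enough to delete little nblA, yet it can fail on a 2 kb deletion that the untagged protein completes. Probably there just isn't enough of it to edit all the chromosome copies. Mine is that size, so the tag stays off.

I need an RSF1010 backbone, my repair template, a weakly expressed guide, and Cas9 under Ptrc with its complete leader and riboswitch B. I won't swap in riboswitch C for safety, since with a fluorescent reporter it is leaky as well as weak.

Selection will be on plates without theophylline. Fresh colonies then go directly onto 0.25 mM, and after 10–14 days I'll run PCR on the unbleached ones. Some sites yield no edits even with this design, so I need to see the wild-type allele disappear. If lots of cells survive, I'll compare induced and uninduced genotypes before blaming the guide. Only a fully edited clone goes to the bioplastics group.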